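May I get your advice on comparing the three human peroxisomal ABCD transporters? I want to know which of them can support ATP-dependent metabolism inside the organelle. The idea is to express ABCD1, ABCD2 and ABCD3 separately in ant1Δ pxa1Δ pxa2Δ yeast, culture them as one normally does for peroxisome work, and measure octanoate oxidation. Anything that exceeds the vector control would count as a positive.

The normal culture for peroxisome work uses oleate, and oleate will hide two of your three proteins. ABCD1 will give a strong signal while ABCD2 and ABCD3 stay statistically indistinguishable from the vector control. That looks convincingly like a function unique to ABCD1, yet the other two raise oxidation as well when the yeast has grown on ethanol.

Run the whole panel on ethanol, where all three are detectable. A suitable recipe is 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, your supplements and 2% ethanol, with no oleate or Tween 80. Grow the cultures overnight at 28°C, including the vector control, since a baseline from another medium would confound the comparison.

Then assay equal amounts of washed cells with labelled octanoate, taking CO₂ plus acid-soluble products as your measure. The pathway also uses CoA, so a claim of ATP uptake will need a peroxisomal ATP measurement. Take forward to that step every transporter that outperforms the ethanol-grown vector control.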